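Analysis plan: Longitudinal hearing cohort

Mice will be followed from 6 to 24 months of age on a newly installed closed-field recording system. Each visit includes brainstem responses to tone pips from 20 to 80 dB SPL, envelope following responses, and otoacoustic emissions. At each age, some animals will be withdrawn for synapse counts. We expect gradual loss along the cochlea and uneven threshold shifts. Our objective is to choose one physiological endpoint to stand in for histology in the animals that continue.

Ranking endpoints with only the loudest pip could wrongly favor the envelope response. For diffuse loss, brainstem wave 1 at 60 dB SPL predicts counts about as well as the best envelope measure, and better than 80 dB or growth slopes, despite uneven outer hair cell function.

Our primary model will therefore be synapses = b0 + b1 × wave 1 amplitude at 60 dB SPL, at matching frequencies. Since that level is unverified on our system, we will compare it with 70, 80, and the envelope response by root-mean-square error, holding out whole animals.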